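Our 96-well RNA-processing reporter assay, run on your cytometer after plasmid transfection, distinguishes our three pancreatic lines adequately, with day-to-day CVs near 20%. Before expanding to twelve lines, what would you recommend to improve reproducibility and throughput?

I'd move to stably integrated reporters before expanding, because transfection is probably your largest source of variation and would need optimising for every new line. Use piggyBac or Sleeping Beauty at a low DNA dose, select for about two weeks, and bank pools rather than clones. Try your existing three lines first, over three separate days, to confirm that the ranking holds. A CV near 10% is a reasonable target.

Seed each line to reach 60 to 70% confluence at harvest, keep within about ten passages of thawing, and test for mycoplasma. Run triplicate wells, fill the edge wells with PBS, and put the same reference line on every plate. Normalising to a control reporter in each line helps remove differences unrelated to processing.

At the cytometer, use a saved template and beads to hold fluorescence targets constant. Pancreatic lines tend to clump, so dissociate thoroughly, resuspend in PBS with 2% serum and 2 mM EDTA, filter, and enable plate mixing. Collect about 5,000 live, single, reporter-positive cells per well and use the median, taking per-cell ratios if you have two colours.

If constructs change often, transient transfection remains more practical. In that case, reverse transfect from one master mix and DNA batch, fix the harvest time, and analyse a consistent expression window. If your reporter reads poly(A)-site choice, transient delivery can understate differences between lines, so check endogenous isoforms or use integrated pools before calling two lines alike.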